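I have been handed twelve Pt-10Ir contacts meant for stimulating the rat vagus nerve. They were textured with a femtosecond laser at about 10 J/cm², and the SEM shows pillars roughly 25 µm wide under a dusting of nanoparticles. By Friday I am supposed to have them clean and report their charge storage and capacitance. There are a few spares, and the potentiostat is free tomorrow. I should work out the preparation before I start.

These pillars are fragile, and their area is what I am measuring. My usual minute of ethanol sonication could snap off 5–10 µm pieces, lowering both numbers while leaving a convincing texture. I will use a CO₂-snow jet, which stabilizes the surface about equally and generally preserves more performance.

I will clamp a spare, spray at about 30° to the stage, and image the same pillars before and after. The gentlest distance and duration that clear the nanoparticles become my setting. Snow can still take 2–4 µm pieces, so I will record what disappears.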